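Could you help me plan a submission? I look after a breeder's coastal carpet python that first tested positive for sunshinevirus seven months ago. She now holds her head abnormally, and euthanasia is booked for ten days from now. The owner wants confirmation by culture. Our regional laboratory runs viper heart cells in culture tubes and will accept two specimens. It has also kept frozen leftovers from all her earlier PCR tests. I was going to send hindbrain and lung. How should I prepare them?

Send those two for histology. After months of infection they can show striking changes and still yield no virus. Your best prospect is what she has been shedding.

Take several combined oral-cloacal swabs into buffered saline over her remaining days, freezing part of each. Ask the laboratory to compare their qPCR loads with those of any stored swabs and give the first tube to the highest, whatever its date. Shedding varies, so relying on one final swab could waste your chance.

Have them vortex and clarify that fluid, put it through a 0.45 µm filter, and use antibacterial and antifungal medium. For the second tube, submit unfixed liver and kidney to be pooled, homogenised and clarified. Freeze some spare tissue too.

Request approximately weekly passages, checks for syncytia and qPCR confirmation of the supernatant, with uninfected animals' specimens as controls. Experience with this approach is limited, and two failures would not clear her. In that event, ask them to try the next strongest swab.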